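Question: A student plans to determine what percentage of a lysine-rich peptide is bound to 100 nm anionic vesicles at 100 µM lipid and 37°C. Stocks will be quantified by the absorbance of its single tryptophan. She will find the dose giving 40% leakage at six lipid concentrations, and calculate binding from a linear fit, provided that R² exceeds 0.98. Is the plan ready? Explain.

Model answer: The quantity wanted lies several steps upstream of the signal. In such designs, fitted parameters may describe the whole chain of events rather than its first link, and R² cannot tell which.

Here the first link is partitioning and the signal is irreversible dye loss. Perhaps for that reason, leakage can yield a partition coefficient, K, severalfold above that from tryptophan fluorescence, although this is established for only one system. The bound fraction is L/(L + W/K), where L is lipid concentration and W is 55.3 M. If she obtained 800,000 where fluorescence would give 100,000, she would report 59% bound instead of 15%.

The plan therefore delivers only an apparent K, and she should add a measurement of free peptide. She needs dye-free samples at 100 µM lipid and each relevant dose, with unchanged buffer, temperature and timing. Emission spectra, excited at 280 nm and corrected with vesicle blanks, are fitted as two log-normal bands. The free band keeps the position and width of a buffer-only reference, near 355 nm, while the bound band floats. The free-band amplitude ratio times the reference concentration gives free peptide, and the remainder is bound. Other peptide or lipid concentrations need their own samples, since K need not be constant or even change in one direction.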